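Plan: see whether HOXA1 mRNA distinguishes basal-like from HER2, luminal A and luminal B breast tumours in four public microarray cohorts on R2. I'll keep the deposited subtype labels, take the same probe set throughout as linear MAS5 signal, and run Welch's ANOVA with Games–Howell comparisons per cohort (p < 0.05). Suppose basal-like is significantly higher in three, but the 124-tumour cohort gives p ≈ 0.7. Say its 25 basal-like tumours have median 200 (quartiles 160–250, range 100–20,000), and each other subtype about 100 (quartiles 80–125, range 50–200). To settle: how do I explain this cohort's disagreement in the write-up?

Before calling this a disagreement, I notice that the basal-like median is twice the others and the interquartile ranges don't overlap. Could different patients or subtype labelling explain the null result? They would have to erase the separation, and it is plainly there.

What worries me is the 20,000. On a linear scale, that one tumour lifts the basal-like mean to roughly 1,000 and the standard deviation to roughly 4,000, giving a standard error near 800. A difference of about 900 then yields t near 1.1. With the other three subtypes alike, Welch's F is roughly 0.4, which gives p near 0.7. So one value can account for the whole result, and Games–Howell inherits the same inflated variance. On a log2 scale, I estimate a difference of about 1.2 with a standard error near 0.3, which should be clearly significant.

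I would therefore reanalyse all four cohorts on log2 values, disclose the change, and check with Kruskal–Wallis. I would also inspect that array's quality and report results with and without it, since its expression could be real. Once that is confirmed, I would write that this cohort also shows roughly twofold higher HOXA1 in basal-like tumours, and that an extreme value masked the difference in the linear-scale test.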